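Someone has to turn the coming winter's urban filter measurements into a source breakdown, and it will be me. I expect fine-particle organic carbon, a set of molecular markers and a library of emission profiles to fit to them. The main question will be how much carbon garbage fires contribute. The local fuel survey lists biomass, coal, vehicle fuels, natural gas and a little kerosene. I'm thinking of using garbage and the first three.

A quick result would present the garbage share as settled when it could depend on the fuels I skipped. In Kathmandu Valley winter air, a chemical mass balance without natural gas gives about one and a half times the garbage carbon of one with it. Gas itself gets only a percent or two of the organic carbon, and the two fits score almost alike. The evidence doesn't establish that size of shift for other cities, or for kerosene, so I need my own comparison.

I'll build the base run from the fuel survey, gas included. Then I'll remove gas alone, holding samples, markers and weights constant, and compare every source's contribution. I'll do the same separately before dropping kerosene, and keep it if the answer moves. Less unassigned carbon won't earn either run my preference.

I'll also exchange the garbage and biomass profiles one at a time to obtain a range. My report will give the base run and that range, plus the alternative estimate whenever removing a source changes the result beyond model uncertainty.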